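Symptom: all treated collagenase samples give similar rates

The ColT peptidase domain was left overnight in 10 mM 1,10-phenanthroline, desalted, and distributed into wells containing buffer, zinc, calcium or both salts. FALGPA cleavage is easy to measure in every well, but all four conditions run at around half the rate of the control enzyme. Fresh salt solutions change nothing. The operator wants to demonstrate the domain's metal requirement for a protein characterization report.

The usual response is to chelate for longer and then add more zinc, but this assumes that the loss is reversible. In this domain, activity lost to overnight phenanthroline does not return with either metal or with both. The flat result therefore says nothing against zinc dependence.

**Remedy:** Begin again with fresh protein and change to EDTA, which allows recovery when zinc and calcium are supplied together.

1. Treat overnight at 4 °C with 10 mM EDTA. Carry a chelator-free control through every step.
2. Exchange both samples on desalting columns into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. At 0.1 mg/ml protein, incubate portions of each for 30 minutes at 4 °C with buffer alone, 10 µM ZnCl₂, 10 mM CaCl₂, or the two combined. Retitrate zinc if you replace Tricine, which binds it.
4. Dilute to about 10 µg/ml in matching buffers and read at 345 nm and 25 °C, across 0.03 to 3.5 mM FALGPA. Add a stripped series containing 1 mM EDTA during the reading.
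5. Fit v = Vmax[S]/(Km + [S]) to independently repeated triplicates.
6. Set the control given both metals to 100%. Without supplements it may be only half active, exaggerating recovery twofold.

**Signs of success:** The combined metals should lift activity to about four times that of the unsupplemented stripped sample, mainly through Vmax. Zinc alone should do essentially nothing, and any gain from calcium alone may lie within the scatter.

**If the baseline stays above zero:** This is normal even after a night in EDTA, so do not keep stripping. Use the series with EDTA in the assay as your lowest baseline, expecting a Vmax below 25%.

**Scope:** Other laboratories report mixed outcomes, so confirm the diagnosis by running a phenanthroline aliquot beside the EDTA one. These rough sizes may not carry over to brief treatments, full-length enzyme or collagen substrates.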